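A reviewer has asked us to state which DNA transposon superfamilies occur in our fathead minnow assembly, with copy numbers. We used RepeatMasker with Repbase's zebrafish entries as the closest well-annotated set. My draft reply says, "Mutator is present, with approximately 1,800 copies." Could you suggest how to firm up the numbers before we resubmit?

Hold that sentence until you've tested the families behind it. Those hits borrow their name from zebrafish entries whose Mutator assignment has lacked protein support, and tighter filtering cannot correct a name.

For each superfamily, align six-frame translations of its consensuses with independently established transposase domains. Look for the DDE triad within its conserved blocks. Count passing families and any relatives linked by both termini and target site duplications. Should every Mutator family fail, tell the reviewer "none confirmed", give 1,800 as unconfirmed matches, and explain that absence remains unproven.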